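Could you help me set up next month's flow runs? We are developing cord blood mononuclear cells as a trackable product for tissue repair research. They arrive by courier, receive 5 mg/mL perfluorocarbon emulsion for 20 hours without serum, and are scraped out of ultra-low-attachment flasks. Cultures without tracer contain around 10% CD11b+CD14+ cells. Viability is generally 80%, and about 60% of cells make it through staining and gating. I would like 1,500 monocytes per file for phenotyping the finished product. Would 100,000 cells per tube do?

I would start with 625,000. Overnight perfluorocarbon exposure can reduce the CD11b+CD14+ share of peripheral blood mononuclear cells by about an order of magnitude. If cord blood behaves similarly, your tube would yield only a few hundred monocytes. That estimate has little data behind it, and your material needs its own pilot.

First, confirm the 10% in tracer-free cells given exactly the same medium, incubation and harvest. Multiply by 0.06–0.12 for a working forecast, which puts your product at 0.6–1.2% monocytes.

Next, size the run using a slightly more cautious factor of 0.05. Divide your target by the baseline fraction times that factor: 1,500 / (0.10 × 0.05) = 300,000 live events. Allowing for dead cells and processing gives 300,000 / (0.80 × 0.60) = 625,000 cells to stain. Have the instrument stop at 1,500 monocytes if it can.

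Then split several cord units into labeled and unlabeled arms, keeping the real courier delay. Divide the labeled frequency by the unlabeled frequency for each unit, and use a number just under the smallest ratio for future runs.

Please give monocyte recovery its own line on your quality sheet, with absolute numbers alongside percentages. A product can be viable and thoroughly labeled while most of its monocytes have vanished from the gate.

The cause is unsettled, so look for both likely explanations. Examine the scraped flasks, rinse with cold EDTA, and stain whatever comes off. Finding monocytes there points to sticking. Also add CD33 or CD64 with HLA-DR. Normal numbers by those markers with weak CD14 point to marker loss.

I cannot offer a validated harvesting fix. If cells really are missing, longer acquisition tightens your estimates, but you may be phenotyping a selected minority. Finally, keep this correction away from your lymphocyte, total CD11b+ and CD11b+CD16+ gates, which do not follow the same pattern.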